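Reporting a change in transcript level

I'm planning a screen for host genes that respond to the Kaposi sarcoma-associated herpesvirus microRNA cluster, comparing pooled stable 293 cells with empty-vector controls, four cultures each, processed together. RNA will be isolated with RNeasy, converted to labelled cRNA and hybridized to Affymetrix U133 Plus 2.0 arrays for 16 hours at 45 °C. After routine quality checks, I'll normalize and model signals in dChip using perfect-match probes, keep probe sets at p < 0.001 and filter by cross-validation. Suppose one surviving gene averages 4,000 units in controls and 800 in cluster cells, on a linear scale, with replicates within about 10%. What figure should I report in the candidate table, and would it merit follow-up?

Let's start with 800 divided by 4,000, which is 0.20, and ask whether anything between the flask and the scanner could manufacture that gap.

The RNeasy column loses small RNAs, but we are measuring a messenger RNA, which it retains. Its denaturing lysis also strips away the silencing proteins, so any microRNA carried over is unlikely to obstruct labelling. Reverse transcription, amplification and biotin labelling favour some sequences, and the 16-hour hybridization favours some probes, but we are comparing the same transcript on the same probes in samples processed together. Those biases largely cancel. Degradation or a staining defect would have to hit one group consistently and fivefold while escaping quality checks, which is unlikely.

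Next we have dChip. Normalization could mislead if much of the transcriptome shifted, but it would hardly push one gene down fivefold against a mostly stable background. Perfect-match-only signals retain some nonspecific background, which usually compresses ratios. If, for illustration, 200 units of each signal were background, the true change would be about sixfold. Picking the best hits can inflate an effect slightly, but 10% scatter is tiny beside this difference.

So we report a fivefold decrease in cluster cells, equivalent to a ratio of 0.20, an 80% reduction or a log2 change of −2.32, alongside both means and the p-value. It clearly merits follow-up. We would confirm it by RT-qPCR, then use microRNA inhibition and a 3′ UTR reporter to find out whether the response is direct.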